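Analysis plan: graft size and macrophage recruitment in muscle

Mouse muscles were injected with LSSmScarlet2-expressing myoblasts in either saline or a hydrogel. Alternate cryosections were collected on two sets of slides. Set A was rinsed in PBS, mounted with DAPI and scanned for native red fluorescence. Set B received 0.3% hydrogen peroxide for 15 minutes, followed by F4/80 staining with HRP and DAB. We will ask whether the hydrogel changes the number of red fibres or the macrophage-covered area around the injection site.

Count red fibres directly from the Set A scans, using one background-subtracted threshold for both groups and a scorer blinded to treatment. Sample the same number of evenly spaced levels through each injection site, and average the counts within each muscle.

Peroxide would compromise this endpoint if it reached the sections before their native fluorescence was recorded. Even a 15-minute block at 0.3% can eliminate the LSSmScarlet2 signal, so staining and then counting on a single slide would require a different detection scheme. In this design, only Set B meets peroxide, and it supplies no fluorescence measurement. The counts therefore need no correction, and Set B keeps its ordinary block, which suppresses endogenous peroxidase background.

On Set B, calculate macrophage coverage as DAB-positive area divided by tissue area within a region of fixed size centred on the injection site. Compare each endpoint between saline and hydrogel with the animal as the experimental unit, and report the differences with 95% confidence intervals. Exclude folded or torn sections before unblinding.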